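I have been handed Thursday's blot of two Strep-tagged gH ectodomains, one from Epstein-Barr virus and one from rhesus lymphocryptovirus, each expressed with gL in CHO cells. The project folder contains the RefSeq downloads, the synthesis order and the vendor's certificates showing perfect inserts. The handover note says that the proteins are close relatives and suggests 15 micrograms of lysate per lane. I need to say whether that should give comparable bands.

What do those certificates tell me? They show that the vendor made what we ordered, but nothing here tests the downloads. That matters because RefSeq rhesus gH has a probable assembly error around residue 614. Three surplus bases leave the frame intact while changing a few residues and eliminating a cysteine. That version expresses badly, so my answer is that the rhesus band will probably be much fainter.

I need the long-read sequence from the same strain, since RefSeq's parent submission would just repeat the mistake. I will line up both translations with several homologues and read each difference. A percentage is no use to me when five changes in 700 still score above 99%.

Then I will replace only the disputed segment with the independently supported, conserved version. I will express old, repaired and EBV constructs with gL, dilute from equal total protein, and normalise unsaturated signals to a total protein stain.

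Recovery would pin the deficit on that segment, although I cannot promise parity or quote a fold change. Without recovery, I will look at transfection, gL and solubility.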